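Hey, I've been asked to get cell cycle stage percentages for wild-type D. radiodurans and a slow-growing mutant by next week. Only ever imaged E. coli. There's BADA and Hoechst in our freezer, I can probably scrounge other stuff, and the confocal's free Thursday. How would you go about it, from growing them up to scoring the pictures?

I'd borrow some Nile Red and stage live cells by shape and septum closure: no new septum, early ingrowth, partial, nearly closed and complete. Unlike E. coli, these cells cycle from pairs to tetrads, so score each cell within the group. Don't rely on your BADA for this, as a short pulse labels their outer wall but leaves the septa essentially dark.

Streak both strains on TGY today, as colonies take two to three days at 30 °C, longer for the mutant. Start liquid cultures by Monday, straight from frozen stock if necessary. On Wednesday evening, set up several dilutions (1:100 to 1:2,000) to catch both at OD600 0.3 to 0.5, ideally with three independent cultures each.

On Thursday, stain with about 5 µg/mL Nile Red for ten minutes and mount on 1.5% agarose in PBS, since TGY fluoresces. Use the 561 nm laser and a 63x or 100x oil objective, taking stacks at 0.2 to 0.3 µm steps to catch tilted septa. Hoechst is optional. If you can't find Nile Red, try another membrane dye such as FM 4-64, checking before Thursday that it shows wild-type septa.

Score at least 200 cells per culture in Fiji's Cell Counter with filenames blinded, keeping an abnormal category and merging phases you can't distinguish. Report percentages per replicate, and measure doubling times too, because a uniformly slower mutant can have the same percentages as wild type.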